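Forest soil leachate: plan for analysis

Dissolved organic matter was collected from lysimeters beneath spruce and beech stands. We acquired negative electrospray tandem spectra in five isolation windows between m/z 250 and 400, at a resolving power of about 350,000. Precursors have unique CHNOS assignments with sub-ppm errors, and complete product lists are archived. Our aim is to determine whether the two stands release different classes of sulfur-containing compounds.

Formulas will be audited before the stands are compared, because even symmetrical CHOS peaks can contain unresolved phosphorus, chlorine or fluorine compounds. Subformula filtering would remove the signs of them, so it will come last. All measured precursor-minus-product differences for singly charged ions within each window will be matched, initially at ±0.2 mDa, to negative-ion reference losses that include P, Cl and F. Precursors whose matches to these elements recur above decoy levels will be flagged and reassigned with the wider element set. Since matches do not prove parentage, flags will remain provisional pending isotopologue or higher-resolution evidence.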